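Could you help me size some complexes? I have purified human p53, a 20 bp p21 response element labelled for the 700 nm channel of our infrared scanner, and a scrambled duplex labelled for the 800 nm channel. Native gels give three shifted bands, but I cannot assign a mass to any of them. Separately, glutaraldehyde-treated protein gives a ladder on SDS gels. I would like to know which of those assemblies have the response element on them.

You can read that from the SDS ladder itself by adding your probes before fixation. Glutaraldehyde reacts poorly with duplex DNA, so you might expect SDS to strip them off, but mildly fixed p53 carries short duplexes through a cold gel.

1. Incubate 2 µg of p53 with 100 ng of each duplex in 50 µl for 15 minutes at 25°C.
2. Fix for 20 minutes with fresh 0.025% glutaraldehyde, then add SDS sample buffer without heating.
3. Run a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours.
4. Scan both channels, stain for protein, and overlay the images.

Look for dye at the tetramer, near 260 kDa, and at further steps of 200–250 kDa. Position sizes each assembly, while dye shows that it holds DNA. Stain alone cannot show this, because p53 also forms ladders without DNA.

Even scrambled DNA labels the single tetramer, so judge specificity from competition and the upper bands. Include protein alone and a binding-defective mutant. The fraction of probe retained is unknown, so do not calculate affinities.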